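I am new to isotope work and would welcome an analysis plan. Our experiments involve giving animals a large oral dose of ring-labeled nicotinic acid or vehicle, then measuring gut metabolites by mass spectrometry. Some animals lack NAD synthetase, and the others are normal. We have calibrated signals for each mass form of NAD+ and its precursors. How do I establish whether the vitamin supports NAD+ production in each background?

These signals arise from whichever atoms survive the journey into NAD+. The Preiss–Handler pathway retains the vitamin's ring, so its product is heavy. Without the synthetase, the vitamin can still carry ribose: it forms nicotinic acid riboside (NAR), whose base BST1 trades for unlabeled nicotinamide. That yields nicotinamide riboside (NR) and then light NAD+. Counting heavy molecules can thus overlook nearly the entire response.

Start by tracing the labeled atoms through each possible route. Next, express every NAD+ isotopologue as an absolute amount per tissue mass, corrected for natural abundance. For each background, estimate dosed minus vehicle means, with confidence intervals, for light, heavy and total NAD+. Let the total decide whether the pool grew, without requiring any label.

A mostly heavy increase indicates ring retention. A mostly light increase, accompanied by extra heavy NAR and light NR, favors exchange. Without those intermediate changes, leave the route open, because reduced breakdown could look similar. Support for the bypass is still narrow, so check the intermediates in every tissue and at every dose.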